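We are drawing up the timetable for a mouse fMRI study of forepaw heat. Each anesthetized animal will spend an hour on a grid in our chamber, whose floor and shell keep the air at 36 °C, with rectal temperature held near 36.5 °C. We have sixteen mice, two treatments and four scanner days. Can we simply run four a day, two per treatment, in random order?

A sensory experiment regulated by core temperature makes me ask how the heat gets in. If large losses must be replaced through a small contact, that contact becomes far hotter than the interior. Mice warmed only from below can lie on a noxious 44–47 °C while their backs are near 35 °C, and you would need time to correct that before scanning.

But this requires a substantial heat deficit, and your air is already at about body temperature. There is little loss to replace, so belly and back both stay close to the core, well below the 40–42 °C at which heat nociceptors start firing. Your timetable needs no extra thermal sessions. Run four a day, balanced and randomized as you propose, with your usual monitoring.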